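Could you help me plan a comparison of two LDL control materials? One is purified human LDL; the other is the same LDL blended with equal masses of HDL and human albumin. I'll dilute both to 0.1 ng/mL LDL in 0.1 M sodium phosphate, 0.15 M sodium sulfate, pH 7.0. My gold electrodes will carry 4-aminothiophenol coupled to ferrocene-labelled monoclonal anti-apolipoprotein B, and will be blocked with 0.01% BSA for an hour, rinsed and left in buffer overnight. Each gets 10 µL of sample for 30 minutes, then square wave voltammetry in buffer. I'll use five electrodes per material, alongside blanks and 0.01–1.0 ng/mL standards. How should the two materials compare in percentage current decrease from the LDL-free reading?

The signal depends on LDL binding to anti-apolipoprotein B and hindering oxidation of the attached ferrocene. Both materials contain the same LDL at the same final concentration, so each 10 µL drop delivers 1 pg of it. The blend adds only 1 pg each of HDL and albumin, and a difference would require these either to suppress the current themselves or to obstruct LDL capture.

One possibility is recognition by the antibody. However, HDL carries mainly apolipoproteins A-I and A-II, and albumin is unrelated to apolipoprotein B. At equal mass, their molar excess over LDL is only roughly tenfold and fortyfold, far too little for weak cross-reactivity to compete with specific monoclonal binding. Contamination of the HDL with a few percent of apolipoprotein B particles would raise the effective LDL concentration by only a few percent, which would barely register on a calibration spanning two decades. Any pre-existing oxidation of the LDL is shared by both materials.

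Nonspecific adsorption is the other possibility. The 0.01% BSA block contains 100 µg/mL protein, a million times the albumin concentration in the sample, so accessible sticky sites should already be occupied. Even if all 2 pg of added material adsorbed, it would amount to well under 0.1% of a protein monolayer on an electrode of a few square millimetres. Measuring in clean buffer also removes any contribution from dissolved sample components.

The two materials should therefore give essentially the same percentage current decrease, within electrode scatter, and both should match the 0.1 ng/mL standard. Each decrease is calculated as 100 × (I₀ − I)/I₀, using that electrode's own LDL-free reading, with the blanks showing any drift. Agreement would support selectivity against HDL and albumin at this equal-mass ratio.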